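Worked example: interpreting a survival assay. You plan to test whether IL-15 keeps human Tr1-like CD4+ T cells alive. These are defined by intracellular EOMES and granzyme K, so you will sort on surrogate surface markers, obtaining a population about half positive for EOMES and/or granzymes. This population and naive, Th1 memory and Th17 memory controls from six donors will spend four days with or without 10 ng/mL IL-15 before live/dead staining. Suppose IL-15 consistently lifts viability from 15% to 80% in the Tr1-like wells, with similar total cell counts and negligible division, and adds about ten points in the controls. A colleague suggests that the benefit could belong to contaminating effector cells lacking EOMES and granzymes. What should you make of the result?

Test the suggestion by asking how much the contaminants could contribute. With similar totals and negligible division, the percentages reflect survival of the starting cells. Of every 100, about 50 lack the markers. Even if all of those survive with IL-15, at least 30 of the 80 survivors must come from the marker-positive half, giving it at least 60% viability. Without IL-15, only 15 cells survive, so that half can be at most 30% viable.

Contaminants may benefit too, but they cannot explain a 65-point rise. IL-15 at least roughly doubles survival of the marker-positive, Tr1-like cells, a gain of 30 points or more against about ten in the controls.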